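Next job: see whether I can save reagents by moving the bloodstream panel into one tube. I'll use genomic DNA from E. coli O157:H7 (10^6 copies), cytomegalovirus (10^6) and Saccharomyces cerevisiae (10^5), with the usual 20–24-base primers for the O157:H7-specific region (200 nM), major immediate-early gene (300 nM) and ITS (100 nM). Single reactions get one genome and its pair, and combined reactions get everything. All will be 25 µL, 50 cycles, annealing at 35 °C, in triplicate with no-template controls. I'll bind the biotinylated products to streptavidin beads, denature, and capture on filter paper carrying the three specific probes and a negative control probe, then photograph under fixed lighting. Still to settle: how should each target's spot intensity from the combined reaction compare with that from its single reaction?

I'll start with what the primers do besides finding their targets. At 35 °C, 20–24-base primers are roughly 20 degrees below their usual annealing temperature, so partial matches can prime. Combining six primers raises the possible pairings from three per reaction to 21 and gives each primer two more genomes to misprime on. Over 50 cycles, dimers and stray products have ample opportunity to consume primers and occupy polymerase. The probes should reject most of this material, so the paper could look specific even though the correct yield has fallen.

Then I consider the biotin, which lets unused primers and dimers bind streptavidin too, generally faster than long amplicons do. With one labelled primer per pair, the combined tube contains 15 pmol, against 5 for E. coli, 7.5 for cytomegalovirus and 2.5 for yeast alone. This matters if bead capacity is near or below 15 pmol. If the beads also provide the visible signal, each now carries mixed products, and three spots draw on the same bead supply.

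Does yeast's tenfold lower input doom it? I don't think that alone would, since roughly 100–200 rDNA repeats per genome give about ten million ITS templates. Its real disadvantages are having the least primer to lose and, if the full ITS region is amplified, a long product that competes poorly.

I therefore expect the combined spots to be generally weaker, by unequal amounts, with ITS the likeliest to fade badly and cytomegalovirus the likeliest to hold up. The size of the loss needs testing, and saturated spots could conceal it. I'd run the products on a gel and also capture a pool of the three single reactions: weak pooled spots would implicate capture, while weakness only after combined PCR would implicate amplification. Before switching, I'd try hot-start amplification with annealing around 50–60 °C and 35 cycles, remove free primers before binding, and raise the ITS primers if needed.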